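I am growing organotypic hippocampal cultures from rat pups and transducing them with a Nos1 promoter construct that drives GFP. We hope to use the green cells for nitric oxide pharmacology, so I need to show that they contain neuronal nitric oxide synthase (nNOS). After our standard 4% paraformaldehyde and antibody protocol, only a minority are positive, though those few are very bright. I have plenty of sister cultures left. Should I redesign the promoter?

Keep the construct until you have tested weaker fixative. At 4%, paraformaldehyde can leave strong expressers visible while concealing perhaps half of all positive cell bodies, so your bright cells offer little reassurance.

Put sister cultures directly into cold 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. Simply removing them from 4% sooner may recover nothing. Try several short durations, rinse promptly, and select the earliest that preserves GFP and cell shape. This advice rests on a little mouse brain work, so verify it by staining 4% cultures in parallel. Match any stimulation across wells, because activity may shift the result.

Take thin confocal sections and confirm that the signal sits inside each green cell. Gentle fixation also uncovers nNOS in pyramidal neurons, so they cannot define background. Work out 100 × double-positive somata / all GFP somata per donor animal, separately for each fixation. Look along the neurites too, since cells positive only there make this an underestimate. Suspect the promoter if overlap remains poor after these checks.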